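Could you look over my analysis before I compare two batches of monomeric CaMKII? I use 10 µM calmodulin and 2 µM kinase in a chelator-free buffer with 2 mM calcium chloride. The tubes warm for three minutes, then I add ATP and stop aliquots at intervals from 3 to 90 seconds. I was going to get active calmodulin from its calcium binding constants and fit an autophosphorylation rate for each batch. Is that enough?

Yes, that is enough. I would worry if you were adding a limiting amount of calcium, below about 50 µM, and reading the response within a few seconds. Calmodulin is then mostly only partly loaded, and an equilibrium calculation can exceed a lobe-by-lobe kinetic prediction by two orders of magnitude.

Your calmodulin can take up at most 40 µM of the 2 mM calcium. Both lobes are filled during warming and stay filled, so even your earliest aliquot comes from a saturated mixture. I would proceed as follows.

1. Calculate the fully loaded fraction with the Adair-Klotz equilibrium equation. It will be practically one.
2. Calculate kinase occupancy with the usual binding quadratic. With 10 µM calmodulin and nanomolar affinity, essentially all 2 µM kinase will be bound.
3. Convert your signal to the fraction phosphorylated, and fit both batches with the same model, in which bound subunits pair and phosphorylate.
4. Compare the fitted rates and their uncertainties across replicates. Keep kinase concentrations matched, since monomers must find each other to react.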